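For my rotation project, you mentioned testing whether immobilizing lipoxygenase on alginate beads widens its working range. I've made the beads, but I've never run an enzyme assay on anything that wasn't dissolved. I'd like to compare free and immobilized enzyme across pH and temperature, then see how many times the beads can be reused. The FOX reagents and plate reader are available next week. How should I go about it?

Run timed reactions and assay the liquid, keeping beads out of the plate. Start with five beads in 2 mL of shaken 0.5 mM linoleate with a little Tween 20. Every minute for five minutes, transfer 20 µL into 180 µL FOX reagent, then read at 560 nm after 30 minutes. Match free enzyme to the bead loading (protein added minus protein lost in the bath and washes), and include enzyme-free beads as blanks.

Compare initial rates in triplicate at pH 5 to 10, then 20 to 60 °C, normalizing each form to its own maximum. Use acetate, MES, Tris and borate, since phosphate and citrate dissolve alginate beads. Convert readings using a separate hydroperoxide curve for every buffer at every pH. Both can change the colour yield despite the reagent's acid, so one shared curve can distort the working range.

For reuse, rinse between up to ten identical cycles, adding dilute calcium chloride if beads soften. Check for leakage by removing the beads and seeing whether product keeps rising.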